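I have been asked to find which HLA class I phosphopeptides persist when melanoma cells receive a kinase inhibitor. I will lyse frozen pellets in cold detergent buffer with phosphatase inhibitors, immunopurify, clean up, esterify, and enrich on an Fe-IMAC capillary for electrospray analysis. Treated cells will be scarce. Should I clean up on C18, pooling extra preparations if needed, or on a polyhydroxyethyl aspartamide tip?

The obvious fear is losing phosphate during lysis, but the cold and the inhibitors cover that.

What bothers me more is that concentrating a sample also concentrates anything that travels with it. If those passengers hinder the measurement, extra material may buy less signal. In rapid Nanopore library preparation, adding more DNA extract can reportedly worsen the library, because its elution buffer inhibits the reaction.

My passengers would be detergent and polymers, which C18 can retain and which probably suppress ionization. Pooling would collect more of them. The scarce treated samples could fall below detection, and I would credit the drug with removing peptides that were still there. C18 can separately lose hydrophilic peptides.

I will take the second tip, which works by hydrophilic interaction (HILIC). The evidence is thin and concerns total HLA peptides, so I will spike phosphopeptide standards beforehand to follow recovery. Lysis gets 100 U/mL Benzonase and 2 mM MgCl₂, or DNA may plug the capillary. I will dissolve the dried peptides in 10 µL of 200 mM ammonium formate, pH 3, add 90 µL acetonitrile, load, and wash with the same mixture. After two elutions in 50% acetonitrile/0.2% acetic acid, I will dry thoroughly and esterify twice, for only 15 minutes each, to limit side products.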